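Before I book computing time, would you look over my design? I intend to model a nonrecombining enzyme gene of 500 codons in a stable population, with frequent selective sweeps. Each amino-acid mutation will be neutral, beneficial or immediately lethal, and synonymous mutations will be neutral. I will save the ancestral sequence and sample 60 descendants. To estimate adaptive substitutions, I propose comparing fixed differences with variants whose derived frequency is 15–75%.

Your proposed window suits this model.

The concern with that window arises in simulations of fully linked genes that carry many weakly harmful mutations. These persist long enough to be pulled to fixation by a sweep, and the McDonald–Kreitman method then mistakes them for adaptive changes. In that setting, adding the unfixed variants above 75% reduces the overestimate.

Your only harmful mutations are lethal. Their carriers leave no descendants, so no sweep can carry them to fixation. Neutral mutations will hitchhike, but they do so at both amino-acid and synonymous sites, and the baseline allows for them. When weakly harmful mutations are scarce, 15–75% is the less biased choice.

Count the amino-acid variants (PA) and synonymous variants (PS) whose derived form occurs in 9 to 45 of your 60 sequences. Count the corresponding substitutions (kA and kS) against the saved ancestor. Calculate kA − kS × PA/(PS + 1), and bootstrap whole sequences for the interval. Book the time and run the analysis as designed.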